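When two things draw on one limited supply, the loser looks less capable than it is.

Chemists meet this when they use iodine to join a thiourea to a secondary amine. If their base is tetramethylpiperidine, itself a secondary amine, it captures some of the reactive intermediate. The intended amine gives a poor yield, which improves with a base that cannot compete.

Physiologists see a similar pattern in frog oocytes. The potassium channel subunit mouse β3a works well as the only auxiliary subunit. Inject equal RNA for human β2, though, and the currents look like β2 alone. Nobody knows why β2 wins. In both cases, a competent participant is obscured by its company.

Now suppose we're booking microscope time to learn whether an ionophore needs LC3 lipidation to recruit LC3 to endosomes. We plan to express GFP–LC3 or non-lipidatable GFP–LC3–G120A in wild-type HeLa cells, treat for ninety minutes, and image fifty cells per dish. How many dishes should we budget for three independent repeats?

Before multiplying, notice that our test molecule is never examined without a potential rival. If the rival takes the available places, every repeat gives the same misleading negative. G120A is our intended amine, or our β3a, and the cell's own lipidated LC3, invisible without a tag, is the possible winner. We could declare lipidation essential when it is merely preferred. And because the cell makes this rival, we can't simply leave it out of the mix.

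G120A can indeed stay diffuse in wild-type cells while the same stimulus recruits it in ATG5 knockouts, which cannot lipidate LC3. The evidence is narrow and competition unproven, so for our ionophore we must check. Budget for both reporters in parental and knockout cells, each given vehicle, ionophore or a two-hour starvation control. That's twelve groups, or thirty-six dishes. Subtract each combination's own vehicle count, and if both reporters reach endosomes in knockouts, conclude that lipidation isn't required.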